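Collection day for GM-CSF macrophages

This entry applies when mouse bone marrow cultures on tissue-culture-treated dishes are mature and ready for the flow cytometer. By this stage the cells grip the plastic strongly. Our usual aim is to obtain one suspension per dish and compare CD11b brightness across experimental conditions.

1. Rinse with PBS free of calcium and magnesium, because these ions support attachment.
2. Leave room-temperature Accutase on for ten minutes, away from the incubator. Digestion at 37°C weakens CD11b staining, possibly unequally between conditions.
3. Draw off released cells into cold medium with 10% serum on time, to limit enzyme exposure.
4. Gently scrape and pool the many remaining cells, which recovers them without more digestion.
5. Check each new antibody against cells scraped after cold EDTA, since evidence for this timing is slim. Shorten digestion if Accutase samples are consistently dimmer.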